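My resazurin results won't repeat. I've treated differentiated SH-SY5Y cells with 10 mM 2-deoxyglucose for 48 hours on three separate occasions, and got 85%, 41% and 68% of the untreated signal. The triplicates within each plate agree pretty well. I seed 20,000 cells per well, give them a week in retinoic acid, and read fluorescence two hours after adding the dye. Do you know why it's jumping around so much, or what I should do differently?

The likeliest cause is that your cultures differ in density and remaining glucose when you treat them. Tight triplicates suggest your pipetting is fine and the variation is between runs. SH-SY5Y cells can keep dividing in retinoic acid, so 20,000 cells, assuming a 96-well plate, can become quite different numbers after a week. Because 2-deoxyglucose (2DG) competes with glucose, 10 mM hits much harder in a crowded well or spent medium. Always add it in a full change of fresh medium with a fixed glucose concentration, and check that all three runs used the same formulation, since common ones range from about 5 to 25 mM.

The assay may be adding to this. Resazurin reduction depends on metabolism as well as cell number, so 2DG can lower the signal without killing anything. Dense controls can also exceed the linear range, making treated wells look better than they are. Gently replace the medium in all wells with the same warm, 2DG-free medium containing dye, subtract cell-free blanks, and read at one, two and three hours to check linearity.

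Differentiation is the other candidate, as cells that are still dividing can respond differently. Stay within a few passages, use 10 µM retinoic acid from light-protected, single-use aliquots, and keep the serum low (about 1%) and from one lot.

First, look at the raw untreated readings from your three runs. If the reader gain was the same, large differences point to cell number or condition. Then run one plate seeded at 5,000, 10,000 and 20,000 cells per well with 0, 5, 10 and 20 mM 2DG, filling the outer wells with PBS. After reading, stain with Hoechst and propidium iodide. If the response tracks density, fix your seeding at a level that stays subconfluent. If live counts hold steady while resazurin falls, you are measuring metabolic suppression, and should use the counts for survival or an ATP assay for energy status.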